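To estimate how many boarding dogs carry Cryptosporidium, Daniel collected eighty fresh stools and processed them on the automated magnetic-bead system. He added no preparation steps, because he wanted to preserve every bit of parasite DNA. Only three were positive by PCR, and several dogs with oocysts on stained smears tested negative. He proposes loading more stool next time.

More stool would probably bring more PCR inhibitors. Daniel should instead try defatting it, which leaves DNA largely in the solids and, with cat feces, removes about three to four cycles of delay. Using a hood and compatible tubes, he should vortex 100 mg in 1 mL of 2:1 chloroform:methanol, pellet it, remove all liquid, and dry it at 40°C before starting the kit. Neither a benefit in dogs nor superiority to bead beating is established. Split smear-positive stools should show less delay of a control spike and no loss of parasite signal.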